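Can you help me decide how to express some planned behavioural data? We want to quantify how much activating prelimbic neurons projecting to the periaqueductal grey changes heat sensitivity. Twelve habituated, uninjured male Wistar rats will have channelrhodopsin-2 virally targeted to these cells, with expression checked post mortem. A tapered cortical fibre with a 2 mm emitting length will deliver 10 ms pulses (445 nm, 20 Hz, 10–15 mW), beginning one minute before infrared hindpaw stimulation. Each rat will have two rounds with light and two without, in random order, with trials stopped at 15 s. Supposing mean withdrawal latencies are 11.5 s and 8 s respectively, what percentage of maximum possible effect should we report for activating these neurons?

Let's start with the available window. From an 8 s baseline to a 15 s cutoff, we have 7 s in which to see an effect, and illumination uses 3.5 s of it. If we later found that we had wrongly credited that to the neurons, where would the error have entered? Random ordering covers drift and histology confirms expression, but neither separates channelrhodopsin activation from the light itself.

So could we be heating the cortex? Pulses of 10 ms at 20 Hz give a 20% duty cycle, making average power only 2–3 mW, spread along 2 mm of taper. We'd roughly estimate warming of a few tenths of a degree. That can nudge firing, but it is unlikely to lengthen a withdrawal latency by 44%. Could the rat be distracted instead? The light is emitted inside the brain, the animals are habituated, and onset comes a full minute before the heat. Stray light would need to cause substantial, sustained antinociception, which is also unlikely. Shielding the connector is easy, and opsin-negative rats would document specificity, though we'd expect little change in them.

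We should also look at the cutoff, because any trial stopped at 15 s hides a longer latency. With the mean 3.5 s below that ceiling, some trials may reach it, but our scale defines them as 100% anyway. We simply need to state the cutoff and how often it was reached.

We should therefore report 100 × (11.5 − 8)/(15 − 8), or 50% of maximum possible effect, in the direction of reduced heat sensitivity. For the final figure, we calculate this for each rat against its own light-off baseline and then average, which may shift it slightly, and show the raw latencies alongside.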